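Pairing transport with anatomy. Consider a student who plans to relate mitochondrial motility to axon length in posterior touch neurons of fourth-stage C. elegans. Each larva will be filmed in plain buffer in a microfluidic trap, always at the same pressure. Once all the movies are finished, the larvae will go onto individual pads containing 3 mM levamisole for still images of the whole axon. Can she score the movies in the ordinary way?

She can. Levamisole is a concern when it is acting on the animal during a transport recording. In these neurons at this stage, a 3 mM dose about doubles the proportion of mitochondria that move compared with drug-free membrane restraint, even if the device is the same. Movies made in the drug therefore cannot stand in for an untreated baseline.

Here the order of work settles the matter. The larvae first meet levamisole after the last movie has been saved, so it cannot have influenced any recorded movement. The still images supply only the length of the axon.

The analysis is routine. Choose the same axonal region in every larva and apply one movement threshold, checking that jitter stays beneath it and that small, faint organelles can be followed equally well throughout. Divide each animal's moving mitochondria by its total, and give anterograde and retrograde speeds separately, along with the trapping pressure. No drug correction or extra control group is called for. The student should keep her schedule and pair each larva's transport values with its axon length.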